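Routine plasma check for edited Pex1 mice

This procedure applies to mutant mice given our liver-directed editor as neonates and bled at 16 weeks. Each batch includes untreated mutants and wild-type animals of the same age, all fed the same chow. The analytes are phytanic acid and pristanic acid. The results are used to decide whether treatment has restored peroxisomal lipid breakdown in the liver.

1. Confirm which pools are measured. C26:0-lysophosphatidylcholine can stay high despite liver correction because it has its own turnover and possibly other tissue sources. Both analytes here come from food and are cleared by corrected liver, so that concern does not apply.
2. Expect near-normal concentrations, as usual, because restored hepatocytes can handle the dietary load.
3. Calculate (untreated − treated) / (untreated − wild type) for each acid, so that batches share a scale.
4. Accept values near one as rescue. Investigate editing when values are low, since these markers should follow liver correction.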